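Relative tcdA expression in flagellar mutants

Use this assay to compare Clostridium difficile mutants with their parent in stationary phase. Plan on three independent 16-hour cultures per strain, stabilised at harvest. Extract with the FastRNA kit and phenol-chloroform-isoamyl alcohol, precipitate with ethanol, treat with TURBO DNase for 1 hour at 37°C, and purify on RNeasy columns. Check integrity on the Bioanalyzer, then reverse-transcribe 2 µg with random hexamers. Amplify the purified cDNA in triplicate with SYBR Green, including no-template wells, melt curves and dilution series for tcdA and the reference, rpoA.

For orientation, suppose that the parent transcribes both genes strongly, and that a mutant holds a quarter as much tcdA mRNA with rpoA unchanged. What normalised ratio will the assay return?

SYBR Green reports double-stranded product, so I need to ask what could supply template besides the two transcripts. The obvious candidate is chromosomal DNA. It would give the same amplicons and melt curves as cDNA, and the no-template wells would stay clean. Even a mutant making no tcdA mRNA could then give a late signal.

How much would it take to matter? If DNA contributed a tcdA signal equal to 1% of the parent's cDNA signal in both strains, with the reference affected equally, I would get 0.26 divided by 1.01, or about 0.26. At 10%, I would get about 0.32, and hiding half the fold change, to give 0.5, would require DNA equal to half the parent's cDNA signal. Here the RNA has had an hour of TURBO DNase followed by a column, and both genes are strongly transcribed. My rough expectation is a DNA contribution of a percent or less, and a quarter of a strong signal is still well above that. A reaction without reverse transcriptase would document this cheaply, but its absence doesn't change my prediction.

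I also wonder about RNA quality at 16 hours, when some cells may be lysing or sporulating. To distort the ratio, degradation would have to affect tcdA and rpoA differently, and do so unequally between strains. Stabilisation at harvest and the Bioanalyzer check make a large effect unlikely, while random hexamers avoid any need to copy the long tcdA message from end to end. The reference is unchanged by assumption, and the dilution series cover differences in amplification efficiency.

I expect a normalised mutant-to-parent ratio of about 0.25. With efficiencies near 100%, tcdA will cross threshold about two cycles later in the mutant while rpoA stays put, correctly reporting a fourfold reduction.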